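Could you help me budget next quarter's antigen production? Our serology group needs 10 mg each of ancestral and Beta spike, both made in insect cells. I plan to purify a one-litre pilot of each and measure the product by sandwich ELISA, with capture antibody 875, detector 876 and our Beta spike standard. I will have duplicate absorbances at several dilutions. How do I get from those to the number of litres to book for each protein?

A budget taken straight from that plate would book about four times the ancestral culture you need. With 875 and 876, purified ancestral spike reads about fourfold low against a Beta standard, although each antibody alone binds both proteins well. Your duplicates can agree and your dilutions can line up perfectly, because a constant response factor disturbs neither. The essential change is to give ancestral spike its own standard.

1. Obtain intact, purified reference material for each variant, made in insect cells and prepared like your pilots. Avoid aliquots that have been heated, since heat damage lowers spike readings too.

2. Measure both references independently of the ELISA. A280 with a buffer blank and the appropriate extinction coefficient will do. Assigning the ancestral value from the Beta curve would simply build the error into your new standard.

3. Run duplicate dilution series of both references and both pilots on one plate. Include a second preparation of each variant whose concentration you also know independently.

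4. Fit two curves. Read ancestral wells from the ancestral curve and Beta wells from the Beta curve, using points within the working range, and multiply by the dilution factors.

5. Confirm that the second preparations return their known concentrations within your usual tolerance.

6. Multiply each pilot's concentration by its purified volume, then divide by its culture volume to get milligrams per litre.

7. Divide the 10 mg target by that yield.

To see what is at stake, suppose the ancestral pilot really yields 2 mg per litre. The Beta curve would suggest about 0.5 mg per litre and a 20-litre booking, when five litres would meet the order. Book the volumes you get from each variant's own curve, plus your normal margin for losses at scale.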